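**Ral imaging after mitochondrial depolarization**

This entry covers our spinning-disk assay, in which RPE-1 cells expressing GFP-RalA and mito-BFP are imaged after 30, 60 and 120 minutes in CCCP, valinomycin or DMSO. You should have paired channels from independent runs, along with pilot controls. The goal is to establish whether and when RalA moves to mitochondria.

Protein delivered on vesicles can accumulate beside mitochondria while sharing almost no pixels with them. Overlap and in-mask brightness may then stay flat, and ring-normalized brightness may drop.

1. Inspect line profiles for every drug and time, because the arrangement can differ between them. Keep overlap if the peaks align. Otherwise, continue with the whole series so that values remain comparable.
2. Use median and top-hat filters to suppress noise and background, then binarize both channels.
3. In each sliding window, evaluate min(m/p, p/m) × (m + p)/(2u), with m mitochondrial pixels, p RalA pixels and u pixels in either. This gives credit to neighbors. Average only windows with both signals.
4. Choose the window width on the pilots before comparing run means, since later tuning inflates significance.
5. Repeat with other thresholds and track excluded windows, because mask size affects the answer.
6. Check punctum distances against positions shuffled within the same region, as perinuclear crowding can mimic recruitment and the index is only lightly validated.
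7. Describe increases as accumulation near mitochondria, since proximity cannot demonstrate contact.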